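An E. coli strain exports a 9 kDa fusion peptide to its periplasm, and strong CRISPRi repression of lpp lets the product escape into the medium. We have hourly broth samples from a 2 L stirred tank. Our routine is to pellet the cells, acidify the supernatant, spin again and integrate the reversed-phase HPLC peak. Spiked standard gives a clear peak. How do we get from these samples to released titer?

Strongly Lpp-depleted cells shed outer membrane vesicles, which probably enclose peptide. Write released titer as T = F + V, free plus enclosed. If vesicles resist acid, HPLC sees only F, which can be nearly zero. A spike adds only to F, so it cannot test recovery of V.

SDS dissolves membranes, exposing both terms. Therefore, heat untreated supernatant in SDS buffer and run a Coomassie-stained Tricine gel beside peptide standards. Within their linear range, T (g/L) = intact-band micrograms ÷ microliters of original supernatant loaded. Trust HPLC only once it matches T on real reactor samples.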